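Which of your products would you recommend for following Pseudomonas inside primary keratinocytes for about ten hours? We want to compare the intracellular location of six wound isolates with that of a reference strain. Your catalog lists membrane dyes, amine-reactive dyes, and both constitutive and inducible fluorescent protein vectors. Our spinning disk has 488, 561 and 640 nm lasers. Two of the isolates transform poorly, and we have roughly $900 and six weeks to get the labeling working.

We'd recommend a constitutive GFP vector with a Pseudomonas-compatible backbone, since the signal renews as bacteria divide over ten hours. Image it at 488 nm, with a far-red membrane dye at 640 nm to outline the keratinocytes, leaving 561 nm for a viability or lysosomal stain. Membrane dyes gradually internalize, so confirm entry with z-stacks and an endpoint antibody stain without permeabilization.

The other options suit narrower needs:

- Inducible GFP is better if antibiotic-killed bacteria clutter the cell surface, because inducing after treatment lights up only survivors. It needs validating in each isolate. In P. aeruginosa, inducing GFP with arabinose may reduce type III secretion and cytosolic spread, so check location against uninduced, antibody-stained wells.
- Amine-reactive dyes need no transformation but dilute with each division, so they are best for entry and the first few hours.

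Before ordering, test all seven strains against the selection marker and your extracellular killing antibiotic, as wound isolates are often resistant. Buy one vector and the membrane dye first, reserving about a third of the $900 for an anti-Pseudomonas antibody if prices allow.

Spend two weeks on transformation, trying electroporation after 300 mM sucrose washes, then conjugation with a mobilizable vector for the difficult pair. Use the next two to check growth and ten-hour signal retention without selection, and the last two for pilots. If that pair remains unlabeled, compare all seven by antibody staining at fixed times, after confirming that it recognizes each isolate.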